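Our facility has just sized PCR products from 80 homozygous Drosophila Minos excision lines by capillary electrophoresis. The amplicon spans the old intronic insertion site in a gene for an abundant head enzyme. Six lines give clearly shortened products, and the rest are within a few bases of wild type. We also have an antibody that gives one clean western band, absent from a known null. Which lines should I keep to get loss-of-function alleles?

Keeping only shortened products is customary, but even single-base sizing sees nothing outside the amplicon. A complete excision with intact exons can still lack protein. Blot head extracts from all 80 beside wild type and the null, using unsaturated exposures and normalizing for loading. Keep every reproducibly reduced line, confirm that it fails to complement the null, and then sequence its whole locus, including introns, against the parental chromosome. Choose a revertant control only after verifying normal protein and phenotype. Such hidden alleles are thinly documented, so let the blots show whether you have any.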